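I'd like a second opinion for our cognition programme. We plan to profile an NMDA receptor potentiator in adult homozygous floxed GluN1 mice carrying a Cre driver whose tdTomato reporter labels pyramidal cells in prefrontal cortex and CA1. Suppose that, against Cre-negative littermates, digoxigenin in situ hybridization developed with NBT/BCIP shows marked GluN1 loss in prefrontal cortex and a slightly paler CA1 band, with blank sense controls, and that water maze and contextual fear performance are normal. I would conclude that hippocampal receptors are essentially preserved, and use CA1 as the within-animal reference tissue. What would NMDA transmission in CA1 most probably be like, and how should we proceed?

A nearly normal CA1 band and intact hippocampal tasks would ordinarily suggest that the receptors were spared. Reporters often recombine more readily than the target allele, so tdTomato alone does not prove deletion. Still, Cre has evidently been active in CA1, and it can delete this allele in cortex. Could CA1 have lost most of its receptors and still give these results?

I think it easily could. NBT/BCIP is an enzymatically amplified precipitate whose darkness saturates. GluN1 message is abundant and CA1 somata are tightly packed, so a fraction of the normal transcript, or a minority of spared cells, could still produce a dark band. The same loss would look dramatic among the more dispersed cortical neurons. Visible paling in CA1 may therefore represent a large reduction. Blank sense controls address background staining and say nothing about linearity.

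Behavior does not settle it either. Standard water maze learning and contextual fear can survive substantial loss of CA1 NMDA receptors, particularly with partial deletion, repeated training or compensation by other circuits. Lingering protein could preserve transmission shortly after recombination, but that is unlikely in adults unless Cre switched on very recently. True sparing requires the reporter to be misleading and the paling to be trivial, whereas substantial deletion explains both observations directly.

I therefore expect NMDA transmission in CA1 to be markedly reduced, and nearly absent in fully recombined pyramidal cells, with AMPA transmission largely retained. I consider that more likely than preservation, though the stain cannot tell me the affected fraction. I would use the matching regions of Cre-negative littermates as the reference. Before profiling the potentiator, I would measure Schaffer collateral NMDA to AMPA current ratios in tdTomato-positive CA1 cells against those littermates at the study age, and accept CA1 as an internal reference only if they match.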